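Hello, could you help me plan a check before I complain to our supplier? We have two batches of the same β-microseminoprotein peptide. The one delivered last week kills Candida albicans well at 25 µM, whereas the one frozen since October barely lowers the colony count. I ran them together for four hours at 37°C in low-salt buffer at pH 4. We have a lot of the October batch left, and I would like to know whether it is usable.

Most people would first repeat the comparison and discard the old batch if it lost again. However, the new batch only proves that the assay works. It cannot reveal reversible inhibition in the old one. Stored peptide can lose activity, probably to bound trace calcium, and regain it with EDTA.

Keep your conditions, with about 10,000 cells per tube, and run these in replicate at equal volume and pH: buffer, 25 µM EDTA, October peptide, October peptide premixed with 25 µM EDTA, and new peptide with EDTA.

The deciding comparison is the October premix against EDTA alone, which allows for any harm from the chelator. Express it as 100 × (1 − premix colonies / EDTA-only colonies). Score the plain peptide against buffer in the same way.

If the premix performs about as well as the new batch, the October material is usable wherever EDTA is acceptable. Full recovery isn't assured, so follow a failure with 50 µM EDTA and its own control. Write the batch off only if it keeps failing while new peptide kills and EDTA alone spares the cells.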